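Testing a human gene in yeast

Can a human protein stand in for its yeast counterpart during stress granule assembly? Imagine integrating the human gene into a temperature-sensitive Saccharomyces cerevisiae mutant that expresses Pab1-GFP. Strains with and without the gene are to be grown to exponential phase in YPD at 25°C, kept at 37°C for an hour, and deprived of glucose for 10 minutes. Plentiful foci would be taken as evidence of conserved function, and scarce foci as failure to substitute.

A complementation test works only under conditions in which a functional protein can produce the response. This design has a weakness, because an hour at 37°C inhibits these granules even in normal yeast. A perfectly capable human protein could appear to fail, and the defect it was meant to correct might owe nothing to the mutation. Heat-induced chaperones are one possible cause, although that explanation is speculative.

The essential preparation is thus to put wild type through the procedure. Divide a culture into portions receiving no heat, 10 minutes at 37°C, or the full hour. Examine each after 10 and 30 minutes of starvation, keeping fed portions for comparison. Take the unheated 10-minute sample as the standard, because granules are usually starting to dissolve by the half hour. There is no assurance that heated cells will catch up, and the second sample shows whether they do.

An undiminished response after the hour justifies the original design. A response that is simply late may allow later scoring. A response that remains weak calls for another way of removing the yeast protein's activity.

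The simplest is a 10-minute transfer into medium prewarmed to 37°C. Wild type treated this way should form granules, as should the mutant left at 25°C. Alleles differ in how quickly they fail, so demonstrate inactivation by an independent assay. Otherwise, surviving yeast activity could be mistaken for rescue by the human gene.

Alternatively, control the yeast gene with a tetracycline-repressible promoter and add 10 μM doxycycline for 2.5 hours. This regimen is compatible with granule assembly and can uncover a defect. Confirm by Western blot that the yeast protein declines, and confirm that wild type given the drug still makes foci.

Judge the human gene only once the treated wild type responds and the strain lacking the yeast activity does not. Under those conditions, count restored foci as complementation.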